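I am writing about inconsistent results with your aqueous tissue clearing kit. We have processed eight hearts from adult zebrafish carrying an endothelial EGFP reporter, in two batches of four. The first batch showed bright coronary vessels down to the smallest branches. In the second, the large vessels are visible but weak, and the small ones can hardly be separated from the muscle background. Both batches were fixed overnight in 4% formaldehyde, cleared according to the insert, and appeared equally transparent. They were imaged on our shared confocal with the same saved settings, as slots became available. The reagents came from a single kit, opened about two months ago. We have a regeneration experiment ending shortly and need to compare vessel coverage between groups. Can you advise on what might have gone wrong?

The likeliest cause is that the second batch spent longer in clearing solution while waiting for the confocal. EGFP can fade during storage without any change in transparency, and the finest vessels disappear into the muscle background first. Please compare the interval between clearing and imaging for each heart, using your notes and the file timestamps.

If the waits were similar, there are three other candidates:

- Fixation may have differed. Longer or warmer fixation, old formaldehyde or a methanol-containing stock can weaken EGFP or raise background. Use fresh, methanol-free 4% formaldehyde in PBS at pH 7.4 for a set time, such as 16 hours at 4 °C.
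- The opened reagents may have deteriorated. Look for discolouration or precipitate and compare their pH with fresh reagent, since EGFP dims as the pH falls below about 7. Replace anything that has changed.
- The confocal may have drifted, as saved settings do not guarantee the same laser output. Ask the facility to check the 488 nm power against its records.

Your existing raw images can help separate these. Brighter muscle in the second batch suggests fixation, dimmer vessels against unchanged muscle suggest EGFP loss, and a proportional drop in both points towards the microscope.

Before the experiment ends, fix a few spare hearts together and clear them with the opened kit and, if possible, a fresh one. Image them immediately and again after your longest previous wait, which tests both reagent age and storage. If waits are unavoidable, also try a few with 1% (w/w) EDTP (Quadrol, not EDTA) in the matching and mounting solutions, as it can brighten GFP and slow fading. Its benefit with this kit is uncertain, so check signal, heart size and refractive index before adopting it, then use it for every group.

For the experiment itself, book the confocal first. Hold the fixed, washed hearts in PBS with 0.02% sodium azide at 4 °C in the dark, then clear them so that each is imaged after the same short interval. Include every group in each batch and session, because fading would look like reduced vessel coverage. If native signal remains marginal, stain all the hearts with anti-GFP and a far-red secondary before index matching. That may also rescue your second batch, although its coverage should not be compared with unstained hearts.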